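Can an infected cell look uninfected? Cultured cells carrying a fluorescent reporter virus glow, fuse and then go dark as they die. Scoring the glow misses the most advanced infections, although clustered nuclei still reveal those that remain attached. Any identifying signal can fail if the experiment drains it away.

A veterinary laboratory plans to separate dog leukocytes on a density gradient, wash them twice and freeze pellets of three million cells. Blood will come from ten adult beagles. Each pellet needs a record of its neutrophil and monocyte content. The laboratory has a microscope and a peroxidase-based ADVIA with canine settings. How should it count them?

The analyser would recognise cells by something they can lose during preparation, and depleted cells tend to be given the wrong identity.

| Infected culture | Dog leukocytes |
|---|---|
| Fluorescence | Myeloperoxidase |
| Dying | Enzyme release during isolation |
| Scored as uninfected | Possibly scored as monocytes |
| Clustered nuclei | Nuclear shape |

Human neutrophils release myeloperoxidase even during gentle separation, and some enter the monocyte gate. In dogs, suspect the same shortage of neutrophils and excess of monocytes. Check by comparing plots before and after isolation: enzyme loss should move the neutrophil cloud left in the peroxidase plot while the nuclear (baso) pattern stays put. Meanwhile, take the total from the baso channel, classify 400 cells on a stained cytospin, and multiply each fraction by three million.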